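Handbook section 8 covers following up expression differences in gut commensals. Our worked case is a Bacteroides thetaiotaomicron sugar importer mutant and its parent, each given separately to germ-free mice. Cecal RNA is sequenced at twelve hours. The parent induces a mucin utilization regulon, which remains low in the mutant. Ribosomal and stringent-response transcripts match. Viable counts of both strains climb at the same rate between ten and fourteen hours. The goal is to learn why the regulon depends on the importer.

Such data arise when a regulator receives a different signal, when strains occupy different surroundings, or when a starved mutant goes quiescent and induces nothing. That last cause matters when the mutant shows no sign of activity in the host, and it calls for an unrelated inducible reporter, whatever the ribosomal transcripts show. Here the mutant multiplies normally right through the sampling time, so proceed with the ordinary regulatory work.

1. Confirm several target transcripts by RT-qPCR in independent animals, to establish that the difference is reproducible.
2. Complement the importer and measure again, because a secondary mutation or a polar effect could also lower expression.
3. Compare the strains in defined medium containing mucin glycans, with and without the sugar. An effect there shows that the difference does not require a particular location in the gut.
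4. If the regulon has a repressor, delete it in both backgrounds and measure a target in culture and in mice. Derepression in culture with continued low expression in mice would direct you away from that repressor.
5. Reserve claims of direct sensing until you have biochemical support, since genetic dependence can be indirect.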